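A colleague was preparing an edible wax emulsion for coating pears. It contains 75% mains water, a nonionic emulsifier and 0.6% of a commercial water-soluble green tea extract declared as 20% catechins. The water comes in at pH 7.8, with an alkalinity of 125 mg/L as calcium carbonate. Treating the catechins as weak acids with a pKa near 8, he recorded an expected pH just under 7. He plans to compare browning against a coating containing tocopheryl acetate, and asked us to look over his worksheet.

The worksheet leaves out 80% of the extract, and that portion may decide the pH. Catechins are most stable around pH 4 or below, which gives manufacturers a motive to blend in acid. A few percent would be enough to use up the bicarbonate in ordinary mains water, leaving his estimate two or more units too high. He should redo it for the complete powder.

First, he should read the supplier's specification for acidulants, carriers and a solution pH. An assay as low as 20% hints at a formulated blend.

Next, he should divide the dose by the water fraction. Here, 6 g/kg divided by 0.75 gives about 8 g/L. A reasonable provisional value for this sort of extract at that strength is pH 4.3. It rests on one product used in margarine, with added acid inferred and never confirmed, so he must dissolve his own lot in the mains water and measure it. Another brand or very alkaline water could give a much smaller fall.

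To allow for changes in supply, he should also make an 8 g/L solution in distilled water. If it reads below 4.5, he should titrate it up to 4.5 with sodium hydroxide and express the base used in milliequivalents per litre. His water's alkalinity is 125 divided by 50, or 2.5 meq/L. A base demand above that predicts a coating below pH 4.5. A smaller demand, or a starting pH above 4.5, predicts a higher value.

He should then confirm on the coating itself, warming it to 80 °C, centrifuging if needed to separate it, and reading the cooled water beside that from an extract-free batch.

Finally, the browning comparison needs an extract-free coating acidified to the same pH. Acidity affects browning, metal solubility and catechin stability, so he could otherwise credit the antioxidant with an effect of acid.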